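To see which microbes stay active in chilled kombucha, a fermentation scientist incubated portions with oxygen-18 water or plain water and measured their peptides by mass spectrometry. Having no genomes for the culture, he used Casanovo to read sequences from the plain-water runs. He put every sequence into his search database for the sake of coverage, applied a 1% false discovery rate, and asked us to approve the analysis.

We recommend searching again with only the predictions that score above 0.99. His full list includes slightly wrong sequences that weigh the same as the real ones. Because they were shaped to his spectra, they can outrank the truth and escape decoy control, separating the oxygen label from its owner. Dropping those matches afterward will not reinstate the right ones. Excluding them beforehand can yield more correct labeled peptides despite the smaller database. The best cutoff for kombucha is uncertain, so he should repeat the search at nearby values and compare replicated labeled peptides matching plausible microbes.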